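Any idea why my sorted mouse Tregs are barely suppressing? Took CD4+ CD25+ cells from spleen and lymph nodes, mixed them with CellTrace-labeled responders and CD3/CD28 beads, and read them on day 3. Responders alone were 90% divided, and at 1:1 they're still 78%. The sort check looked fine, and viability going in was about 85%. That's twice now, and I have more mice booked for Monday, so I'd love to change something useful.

My best bet is that the beads are stimulating too strongly, since abundant CD28 signaling and IL-2 let responders escape suppression. These are the changes I'd make, in order:

- Titrate the stimulus. With 50,000 responders per round-bottom well, try one bead per two, four and eight responders, each with and without Tregs. Aim for about 50 to 70% division in responders alone.
- Check Treg identity. A clean CD25 sort can still include activated conventional cells. Take the brightest CD25 cells and stain an aliquot for Foxp3, looking for about 90%.
- Protect Treg survival. Your 85% is acceptable, but they may die overnight. Collect into serum-rich medium, plate promptly with 50 µM mercaptoethanol and no added IL-2, and check viability at harvest.

Before Monday, reopen your existing files. Make sure unlabeled Tregs aren't being counted as divided responders, which alone could hide good suppression. Compare division index too, because percent divided can miss cells completing fewer rounds. Next time, distinguish the populations with a second dye or congenic marker.

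Run Treg to responder ratios of 1:1, 1:2 and 1:4, plus a control with conventional cells replacing Tregs to account for crowding. If Foxp3 is high and fewer beads don't help, switch to soluble anti-CD3 at 0.5 to 1 µg/mL with irradiated, T-depleted splenocytes, which lets Tregs act through CTLA-4. Include that arm on Monday if cells allow.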